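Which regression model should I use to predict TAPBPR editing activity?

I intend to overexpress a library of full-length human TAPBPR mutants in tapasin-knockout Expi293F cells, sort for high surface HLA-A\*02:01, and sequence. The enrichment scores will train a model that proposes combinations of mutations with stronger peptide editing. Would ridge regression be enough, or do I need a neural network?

Best answer: Your training labels matter more than your model. Overexpressed intracellular TAPBPR restores surface MHC-I in these cells even with TN6, a mutation that disrupts binding to folded MHC-I. Your model could therefore learn to reward defective editors.

Build the library in the TAPBPR luminal domain fused to the HLA-G transmembrane domain, where wild type rescues and TN6 does not. Include both controls and empty vector, and measure total and surface TAPBPR. Start with ridge regression on those scores, and confirm its proposals by peptide exchange with purified ectodomains.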